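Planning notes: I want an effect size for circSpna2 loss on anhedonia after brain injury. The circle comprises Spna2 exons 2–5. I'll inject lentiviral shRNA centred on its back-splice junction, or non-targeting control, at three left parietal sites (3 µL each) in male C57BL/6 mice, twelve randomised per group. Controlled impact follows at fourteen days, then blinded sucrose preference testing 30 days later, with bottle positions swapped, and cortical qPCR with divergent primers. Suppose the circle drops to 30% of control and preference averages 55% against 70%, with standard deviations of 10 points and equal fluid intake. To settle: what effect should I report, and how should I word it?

Both groups receive the same injections, viral exposure and impact, so those effects should largely cancel. Swapping bottles handles side bias, and equal intake argues against a general drinking deficit. What does not automatically cancel is anything specific to the shRNA sequence.

The obvious candidate is loss of linear Spna2 mRNA, which contains the same exons. However, a guide centred on the exon 5 to exon 2 junction finds only about half its target at either site in the linear transcript. Efficient cleavage requires pairing through the seed and across the centre, so substantial host depletion is unlikely unless the neighbouring exon happens to resemble the missing half. Divergent primers cannot show this, but an assay outside exons 2–5 on the same cDNA would confirm it cheaply. Seed-mediated repression of other genes also remains possible with one hairpin, although it would need to be strong and behaviourally relevant to explain 15 points. That warrants naming the intervention precisely without discounting the result.

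The effect to report is a 15 percentage point reduction, with a standard error of about 4.1 and Cohen's d of 1.5. Suitable wording is: “In male mice tested 30 days after cortical impact, junction-targeted shRNA reduced cortical circSpna2 by 70% and lowered sucrose preference from 70% to 55% relative to non-targeting control (difference −15 percentage points, 95% CI −23.5 to −6.5; n = 12 per group), consistent with circSpna2 knockdown increasing anhedonia-like behaviour after injury.”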